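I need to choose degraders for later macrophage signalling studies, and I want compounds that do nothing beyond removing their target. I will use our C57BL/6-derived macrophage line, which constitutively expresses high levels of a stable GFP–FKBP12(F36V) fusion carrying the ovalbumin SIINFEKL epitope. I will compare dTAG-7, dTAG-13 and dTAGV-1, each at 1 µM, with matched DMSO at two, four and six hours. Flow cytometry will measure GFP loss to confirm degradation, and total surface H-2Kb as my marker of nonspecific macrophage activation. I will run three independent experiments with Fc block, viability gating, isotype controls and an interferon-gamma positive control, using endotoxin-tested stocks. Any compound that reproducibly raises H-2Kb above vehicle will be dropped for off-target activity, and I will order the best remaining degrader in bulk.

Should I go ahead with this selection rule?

My fusion carries SIINFEKL, which binds H-2Kb, and these degraders work by sending the fusion to the proteasome. That is also how peptides are made for class I loading. I have been treating GFP loss and surface H-2Kb as independent readouts, but successful degradation feeds directly into the second one.

For my rule to work, H-2Kb would have to stay flat when a perfectly clean compound removes this target. I have never checked that. Class I export from the endoplasmic reticulum depends on a supply of well-binding peptides, and destroying a large pool of previously stable protein should release a burst of an excellent one. More H-2Kb could reach the surface and remain there longer, well within my two to six hours. I strongly expect more SIINFEKL complexes. I am less sure that total H-2Kb will rise measurably, since that depends on how limiting peptide is in these cells, but even a small reproducible rise would trigger rejection. I could end up discarding the best degrader and buying the weakest.

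Endotoxin is an unlikely explanation for any rise because the stocks are tested, and Fc block, isotypes and viability gating cover the main staining artefacts. None of those separates peptide supply from activation. Interferon gamma only shows that the marker can respond, and three repeats would simply confirm the misleading effect. Staining for the SIINFEKL complex would demonstrate presentation without excluding activation alongside it. An inactive analogue would also be ambiguous, since losing ligase binding removes off-target degradation along with the intended kind.

The clean separation is to keep the compounds active and take away their target. In the parental line without the fusion, a rise in H-2Kb cannot come from degrading my reporter, whereas effects on endogenous proteins should persist.

So I will not use the rule as written. I will rank degradation by GFP loss in the reporter line and judge off-target activity in parental cells at the same dose and times. Because transcriptional induction of H-2Kb can be slow, I will also measure secreted TNF there before calling a compound quiet. The bulk order will go to the best degrader that leaves the parental cells unchanged on both measures.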